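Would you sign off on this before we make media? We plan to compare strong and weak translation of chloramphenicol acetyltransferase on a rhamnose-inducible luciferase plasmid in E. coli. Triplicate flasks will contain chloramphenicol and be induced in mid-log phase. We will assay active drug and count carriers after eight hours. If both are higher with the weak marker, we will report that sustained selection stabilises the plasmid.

Your conclusion picks one consequence of an intervention that has at least two. When nothing in a design separates them, the favoured explanation absorbs the effects of its rival and looks stronger than it is.

Less acetyltransferase could mean more active drug, but it also means less protein to build. With β-lactamase in induced T7 cultures, turning down the marker prolongs ampicillin's life, yet can improve retention by the same amount when ampicillin is absent. That probably reflects a smaller burden, though proof is lacking. Chloramphenicol is inactivated inside cells and may persist quite differently, so selection could really matter for you. Your present plan can't tell.

Add drug-free flasks of both constructs before you start, and run everything with and without rhamnose. Take samples at induction, every few hours and overnight. Find a plate concentration that stops the host while allowing the weak construct to plate fully, and divide those counts by plain-agar counts. Then compare weak-minus-strong retention between the media. Keep a role for sustained selection only if that difference falls without chloramphenicol, and check that the drug actually stays inhibitory during production.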